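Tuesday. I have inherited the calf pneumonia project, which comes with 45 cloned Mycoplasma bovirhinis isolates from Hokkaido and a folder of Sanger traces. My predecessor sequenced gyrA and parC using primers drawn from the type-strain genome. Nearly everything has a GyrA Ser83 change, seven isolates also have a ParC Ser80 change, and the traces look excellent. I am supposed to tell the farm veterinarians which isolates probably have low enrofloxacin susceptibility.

I can't stop at seven, because excellent traces only describe what amplified. Most surveyed Japanese isolates carry the divergent homolog parC′, usually alongside parC, and Ser80 often changes only there. I could be missing about half the mutants.

I'll retrieve parC′ from field-isolate genomes, design primers ending at differences between the homologs, and sequence gyrA, parC and parC′ separately in all 45. I'll flag a GyrA Ser83 change plus a Ser80 change in either homolog. Since the link is only an association, I'll check some calls against measured minimum inhibitory concentrations.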